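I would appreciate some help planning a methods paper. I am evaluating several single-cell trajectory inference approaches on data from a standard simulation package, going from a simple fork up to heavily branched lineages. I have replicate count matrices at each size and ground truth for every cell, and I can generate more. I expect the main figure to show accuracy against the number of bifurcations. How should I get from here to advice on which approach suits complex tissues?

Put most of your effort into establishing that your large trees are still trees in expression space. Some generators, including Splatter in paths mode, let new branches drift back beside earlier segments. The resulting short-circuits build up with each bifurcation, and they can badly damage one approach while barely affecting another. Your proposed figure would mix that effect with complexity.

First, view every embedding coloured by the true branches, watching for any that double back. Quantify this as the number of nearest-neighbour edges between branches with no shared branchpoint, divided by the total number of edges. Obtain it for the normalized matrix as well. If all representations overlap, suspect the generator, and if only one does, suspect that embedding.

Second, avoid causing the trouble yourself. Two or three components are often insufficient, so raise the number with tree size and try several settings.

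Third, plot short-circuit frequency by bifurcation count, and then use your replicates to plot accuracy by frequency within each count. Build the headline figure from sizes where short-circuits are scarce, and show the others in their own panel. There is no universal size limit. The evidence is narrow and the edge measure is unvalidated, so let your own diagnostics decide.

Fourth, do it all again with a generator built on different principles, giving branches the same number of cells at every size.

Fifth, evaluate branch calls by normalized mutual information, so that both oversplitting and merging cost something. Evaluate ordering on the longest true lineage alone, because cells on parallel branches cannot be ordered against each other. With C correctly ordered pairs and D reversed pairs, report gamma = (C − D)/(C + D).

Finally, endorse an approach for complex tissues only when it stays ahead on properly diverging trees from both generators. An advantage seen only amid short-circuits shows tolerance of overlap, which is useful to readers whose cell states converge.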